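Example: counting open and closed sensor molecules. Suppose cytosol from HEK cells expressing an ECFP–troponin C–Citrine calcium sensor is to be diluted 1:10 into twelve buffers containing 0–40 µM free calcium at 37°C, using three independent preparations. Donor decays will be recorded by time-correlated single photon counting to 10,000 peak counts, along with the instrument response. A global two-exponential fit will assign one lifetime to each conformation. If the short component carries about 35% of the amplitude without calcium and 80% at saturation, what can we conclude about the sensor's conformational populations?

Energy transfer shortens a donor's lifetime, so decay amplitudes can count open and closed molecules if each conformation decays as a single exponential. Does ECFP behave that way? Even without an acceptor, it has at least two components, roughly 3–4 ns and 1 ns, with the shorter carrying perhaps a third or more of the amplitude. That is enough to explain the entire 35% seen without calcium, and it falls in the lifetime range expected for closed sensors. Two conformations therefore give at least four components, which this fit merges into two, however good its residuals look.

We can conclude that calcium increases energy transfer, consistent with a shift towards the closed state, but we cannot say that 35% and 80% of molecules are closed. The calcium-free sensor could be almost entirely open.

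To estimate populations, measure a donor-only construct in the same buffers and build its decay into the model, or substitute a nearly monoexponential donor such as mTurquoise2. Meanwhile, the amplitude-weighted mean lifetime still provides a useful calcium calibration.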